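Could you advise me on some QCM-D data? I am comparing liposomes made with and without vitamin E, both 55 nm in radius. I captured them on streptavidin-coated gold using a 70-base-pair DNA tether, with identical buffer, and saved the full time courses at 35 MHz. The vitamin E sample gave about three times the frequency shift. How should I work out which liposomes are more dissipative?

Compare the prefactor a in ΔD = a|Δf|^0.85. For tethered liposomes, dissipation lags behind coverage while frequency keeps pace, so threefold binding alone lowers ΔD/|Δf| by about 15%. Linear extrapolation suits directly adsorbed particles, but your ratio has no reachable zero-coverage limit.

Zero both signals just before capture, bin the binding data above noise and drift, and confirm that both log–log slopes are near 0.85. Then average ln ΔD − 0.85 ln |Δf| and exponentiate. The higher a identifies the more dissipative liposomes. Should the slopes disagree, compare ΔD at matching |Δf|.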